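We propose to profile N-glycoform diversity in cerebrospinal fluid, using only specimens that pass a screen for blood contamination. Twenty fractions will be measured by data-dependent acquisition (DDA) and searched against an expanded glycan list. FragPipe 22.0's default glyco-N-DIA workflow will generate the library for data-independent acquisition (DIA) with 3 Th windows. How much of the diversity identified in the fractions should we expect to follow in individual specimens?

Review: Stray blood is the usual objection to work on this fluid, but your screen addresses it.

My concern is the automatic gate between discovery and measurement. When passage depends on an attribute that some true cases lack, those cases are lost systematically. Maize geneticists meet this when they demand that a fertility-restoring mutation appear in every fertile descendant. Some plants owe their fertility to new mutations, so the demand can eliminate the correct gene.

Your gate is library export, and the required attribute is a listing in the UniMod modification database. Unlisted glycans would be missing from every specimen, and the fluid would appear to hold only well-catalogued forms.

The default workflow discards glycans without UniMod identifiers even after identifying them, so neither twenty fractions nor an expanded list can complete the library. In plasma, little more than half of the identifications survive. I suspect a substantial loss here too, but you must measure it.

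Please divide the unique peptide-glycan pairs exported by those identified, overall and per composition. For coverage, pilot a direct Byonic search of the DIA spectra with MS1-derived precursors, which goes deepest in plasma. For quantification, extending the builder's UniMod table is an untested repair, so repeat the count afterwards and confirm that restored glycans reach the final output.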